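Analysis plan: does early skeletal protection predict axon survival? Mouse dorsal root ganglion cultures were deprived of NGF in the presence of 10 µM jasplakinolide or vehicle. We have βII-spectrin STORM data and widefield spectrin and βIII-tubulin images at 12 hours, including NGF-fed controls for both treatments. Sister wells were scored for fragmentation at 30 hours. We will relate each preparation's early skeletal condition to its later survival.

The model will use two predictors, because withdrawal disorders spectrin without reducing coverage, whereas this dose preserves order in most regions but empties some stretches. Periodicity alone would label patchy axons as protected.

We will select axons by tubulin, staying distal because limited evidence suggests that even healthy proximal axons look poorly periodic. Coverage will be spectrin-positive length divided by tubulin centerline length. Order will be autocorrelation near 190 nm minus that near 95 nm, calculated with and without empty segments. Because evidence for depletion is narrow, NGF-fed drug controls will establish its size.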